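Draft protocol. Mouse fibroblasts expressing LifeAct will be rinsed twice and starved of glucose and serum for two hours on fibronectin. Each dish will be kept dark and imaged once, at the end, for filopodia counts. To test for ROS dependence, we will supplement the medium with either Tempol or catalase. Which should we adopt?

Comments. Oxidants generated by illumination are little concern, since the cells see no light until the endpoint.

More consequential is that one candidate exchanges one oxidant for another. Wherever cells respond to the second, that exchange can feed the pathway it was meant to shut.

Tempol mimics superoxide dismutase, producing H₂O₂ from superoxide. The same activity probably explains why 20 µM propyl gallate boosts filopodia in starved U2OS cells, where extracellular H₂O₂ is the signal. Tempol might likewise leave your counts high and falsely suggest ROS independence, although that needs checking in fibroblasts. Adopt catalase.

1. Titrate H₂O₂ in fed cells, around 0.2 mM for two hours, seeking induction without toxicity.
2. Confirm that catalase, starting at 60 µg/mL, blocks any induction.
3. Compare starvation with active, heat-inactivated and no catalase. Suppression points to extracellular H₂O₂, while failure leaves intracellular ROS possible.
4. If you keep Tempol, test it in fed cells, starved cells and starved cells with catalase, to see whether any increase is cancelled.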